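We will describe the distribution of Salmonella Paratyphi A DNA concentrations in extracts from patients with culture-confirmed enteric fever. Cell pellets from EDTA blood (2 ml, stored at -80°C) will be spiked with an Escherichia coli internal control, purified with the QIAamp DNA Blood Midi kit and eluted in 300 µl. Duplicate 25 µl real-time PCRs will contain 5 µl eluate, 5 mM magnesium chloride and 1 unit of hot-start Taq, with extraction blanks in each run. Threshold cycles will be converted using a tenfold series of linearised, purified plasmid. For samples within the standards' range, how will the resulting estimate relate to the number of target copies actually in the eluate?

A wrong estimate with clean blanks and a normal internal control would have to arise from something that affects patient targets and standards differently, or from an error in the standards themselves.

Carryover of haem, EDTA or other blood components is one candidate. Slight inhibition could delay the Salmonella reaction without obviously disturbing the control, and a delay of about 3.3 cycles would be needed for a tenfold underestimate. However, pelleting removes much of the plasma and anticoagulant, the column is designed for this volume of blood, and 5 mM magnesium leaves ample margin against residual chelation. Human DNA, at roughly 0.5 to 1 µg per reaction, is substantial but usually tolerated. Inhibition large enough to reshape the distribution should also delay the internal control, so a large hidden effect is unlikely.

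The step that those controls cannot see is assignment of copy number to the plasmid. An incorrect stock concentration would shift every result while leaving an excellent standard curve. Supercoiled plasmid can also amplify late and inflate estimates, but linearisation removes that problem, and purification makes the concentration measurement reasonably reliable. The remaining error is likely to be tens of percent, small beside a distribution described on a logarithmic scale.

Incomplete recovery from blood would matter for estimating bacteraemia, as would DNA from dead organisms, but neither distorts a count of the copies already in the eluate.

Within the standards' range, the estimate should therefore track the true copy number approximately one to one, typically within about twofold, with more sampling scatter near ten copies per reaction or fewer. Dividing copies per reaction by five gives copies per microlitre, and multiplying copies per reaction by 60 gives the total in the 300 µl eluate.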